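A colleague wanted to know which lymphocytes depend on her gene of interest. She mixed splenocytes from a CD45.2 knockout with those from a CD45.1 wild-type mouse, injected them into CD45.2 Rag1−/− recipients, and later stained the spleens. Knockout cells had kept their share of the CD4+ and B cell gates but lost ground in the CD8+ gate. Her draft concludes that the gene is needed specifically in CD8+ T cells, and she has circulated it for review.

The conclusion is premature. In these hosts, CD45.1 CD8+ cells can beat even wild-type CD45.2 cells two- to tenfold while CD4+ and B cells stay level, so her balanced gates offer no reassurance. She should repeat the transfer with a parallel group in which CD45.2 wild-type littermates face the same competitors. For each mouse, she should divide the CD8+ CD45.2/CD45.1 ratio at harvest by its input value, take log2, and compare group means. Evidence for the bias is limited, but until she measures it, her skew is confounded with congenic background.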